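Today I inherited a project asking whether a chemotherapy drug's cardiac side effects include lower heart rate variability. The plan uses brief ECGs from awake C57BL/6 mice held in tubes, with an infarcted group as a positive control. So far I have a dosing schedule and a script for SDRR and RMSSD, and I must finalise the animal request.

Beat-to-beat variation arises largely from autonomic input to the pacemaker. In restrained C57BL/6 mice, so little variation remains that even my infarcted controls might look normal. C57BL/6 × 129/Sv F1 hybrids offer about triple or quadruple the baseline, and infarction can remove roughly 60–80% of it.

Since experience elsewhere is mixed, I will compare ten-minute recordings from both backgrounds, using our tubes and acclimatisation, and switch if hybrids are severalfold higher. I will at least double the infarct allocation, expecting about half to die. I cannot assume the drug will cause an equally large fall.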